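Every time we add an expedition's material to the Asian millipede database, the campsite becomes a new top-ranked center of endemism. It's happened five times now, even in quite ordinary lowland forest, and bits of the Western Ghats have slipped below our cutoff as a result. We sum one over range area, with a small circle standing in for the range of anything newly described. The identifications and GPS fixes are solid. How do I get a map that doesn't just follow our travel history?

The small circle is almost certainly doing it. Under one over area, a species given a 5 km radius counts 100 times as much as one given 50 km, and nearly any tropical millipede trip finds new species. You're scoring unknown ranges as tiny ones. Confirm this by rerunning without single-locality species, which should make the camps fade and the Ghats return.

For the fix, keep every species and weight it by 1/(area + c). The constant must reach the range sizes poorly known species might really have, so a minimum range near the circle's size won't do. Start at 60,000 km² and compare 0, 5,000, 15,000, 30,000 and 120,000. Take the smallest at which the camps fade while well-documented centers in the Ghats persist. Millipedes may need a low value, since many have truly tiny ranges and ranges far below c get almost equal weights.

You can also let each single-locality range depend on the surrounding search. Keep it small where comparable collecting nearby missed the species, and elsewhere draw its size from better-known relatives in similar terrain. Repeat a few hundred times and map how often each cell ranks highly.

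If camps still stand out, their longer species lists are contributing too. Rarefy to equal collecting effort, or model the score against effort and map the excess. Where data are too thin for either, rank only species with at least three localities and show the others as survey priorities, since some will be true microendemics.

Once c is chosen, use a fixed score threshold as well, because a percentile demotes somewhere whenever a new site enters. Your five expeditions make a ready test: remove and restore each, and check that ordinary lowland camps no longer leap to the top.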